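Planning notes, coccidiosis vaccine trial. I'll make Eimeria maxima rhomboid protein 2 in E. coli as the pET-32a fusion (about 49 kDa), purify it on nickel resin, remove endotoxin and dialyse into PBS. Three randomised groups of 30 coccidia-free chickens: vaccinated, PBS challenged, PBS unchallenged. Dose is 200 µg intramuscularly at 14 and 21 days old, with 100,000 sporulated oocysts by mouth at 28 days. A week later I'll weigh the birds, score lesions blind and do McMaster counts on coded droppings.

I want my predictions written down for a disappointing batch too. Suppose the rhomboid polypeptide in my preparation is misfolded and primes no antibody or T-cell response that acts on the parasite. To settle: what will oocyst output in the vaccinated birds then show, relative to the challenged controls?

Let's take away the rhomboid response and see what is left in the syringe. Thioredoxin and the other vector sequences contribute roughly 18 of the 49 kDa, so we inject about 70 µg of tag per dose, which the PBS birds never receive. Could that protect them? They may make antibodies to it, but we have little reason to expect those to act on an intracellular gut parasite. Innate stimulation by aggregates or trace endotoxin should largely fade in roughly one to three days. Against that, we have seven days until challenge and about six more until shedding, with no adjuvant listed and an injection site far from the intestine. Any effect should be small.

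Next we ask what saturates. Each E. maxima oocyst can yield thousands of progeny or more at low doses, but 100,000 is well into the crowding range, where available gut cells and tissue damage limit output. A nonspecific reduction of, say, 20% in establishment would leave the equivalent of 80,000 oocysts, still a crowded infection. That makes spurious protection even less likely to appear in our counts, although it could also hide partial protection from a good batch. Day seven falls within the main shedding period, so we should have plenty to count.

For the misfolded batch, we write down heavy oocyst output about equal to that of the challenged PBS controls, with a ratio near one apart from ordinary scatter. Lesions and depressed weight gain should be similar too, while the unchallenged birds should shed none.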